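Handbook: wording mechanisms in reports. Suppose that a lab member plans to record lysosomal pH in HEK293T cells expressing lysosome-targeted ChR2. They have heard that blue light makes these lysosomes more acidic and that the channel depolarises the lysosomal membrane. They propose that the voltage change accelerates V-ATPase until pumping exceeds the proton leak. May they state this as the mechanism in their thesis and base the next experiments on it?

1. State the effect firmly. ChR2 activation acidifies HEK293T lysosomes within minutes, and bafilomycin A1 prevents this, so V-ATPase is required.
2. Offer faster pumping only as a hypothesis. Needing the pump does not show that depolarisation accelerates it.
3. Do not cite the pH rise under bafilomycin as proof of a leak, because the drug itself could cause it.
4. Build on the observed directions, which hold whatever the mechanism. Check them against equally lit tag-only cells, using ChR2 at 488 nm to lower pH and lysosomal NpHR3.0 at 594 nm to raise it.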